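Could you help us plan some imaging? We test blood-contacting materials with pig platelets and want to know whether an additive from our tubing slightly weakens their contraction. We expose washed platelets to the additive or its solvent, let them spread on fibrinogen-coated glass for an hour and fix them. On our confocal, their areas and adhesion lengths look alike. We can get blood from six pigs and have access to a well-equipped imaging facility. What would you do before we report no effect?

I would measure the packing inside adhesions and bundles. Mild myosin inhibition loosens it while barely altering length, and traction can halve in cells that look normal.

1. Split each pig's platelets into additive, solvent, 3 µM blebbistatin and matching vehicle groups. Blebbistatin is your benchmark. Spread and fix as before.

2. Stain and image each animal's groups together, using identical settings and blinking correction, since technical differences can imitate changes in packing. Choose regions blind in 20 to 50 cells per condition.

3. Acquire STED images of phalloidin with roughly 20 nm pixels. Take profiles perpendicular to bundles and calculate background-subtracted integrated intensity divided by full width at half maximum. Inhibition should reduce this ratio.

4. Co-stain myosin IIA for STED, segment it with a constant threshold and record median cluster intensity for every cell. Look for dimming.

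5. On separate coverslips, label vinculin with Alexa Fluor 647 for STORM. Run DBSCAN on regions within adhesions, beginning with a 17 nm radius and a minimum of 15 points. Check those values against localisation precision and background in controls, lock them, and confirm that nearby values agree.

6. Report clusters per adhesion area, cluster area, localisations per cluster and density, meaning localisations divided by cluster area. Loosening produces larger, less dense clusters. Do not treat localisations as molecule counts.

7. Keep adhesion length, actin alignment and spread area as controls. Ragged outlines, lost alignment and extra actin nodules suggest stronger inhibition, and confocal imaging suffices when inhibition is nearly complete.

8. Average within cells, then compare paired summaries by pig.

9. Test force independently on micropost arrays, because packing only reflects it indirectly.

The evidence for this pattern is narrow, and your species and additive need their own validation. Start with a pilot to estimate effect sizes and variation between pigs. If the benchmark shows no shift, a negative additive result tells you little.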